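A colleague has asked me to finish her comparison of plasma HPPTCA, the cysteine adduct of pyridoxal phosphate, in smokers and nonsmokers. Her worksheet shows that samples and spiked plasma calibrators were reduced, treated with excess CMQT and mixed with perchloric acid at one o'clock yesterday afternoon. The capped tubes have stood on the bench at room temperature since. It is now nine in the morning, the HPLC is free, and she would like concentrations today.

Ordinarily I would just spin and inject, a habit that fails for HPPTCA when the acid has only recently gone in. The remaining CMQT needs about five hours in acid at room temperature to label it. Before then its peak is still rising, even though cysteine looks settled, so samples and calibrators can be caught at different stages.

These tubes, however, were acidified twenty hours ago, and they stayed at room temperature with the reagent still present. They are well past the rise. The derivative is stable for at least 48 hours, which comfortably covers today's run, so I have no reason to wait longer or prepare them again.

I will centrifuge now at 12,000 × g for ten minutes at 4 °C and start the normal C18 sequence at 355 nm. The vials can queue without cooling. I will subtract the unspiked pool's signal from the calibrator heights, fit the line and read off her samples. She can have the numbers when the run ends.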